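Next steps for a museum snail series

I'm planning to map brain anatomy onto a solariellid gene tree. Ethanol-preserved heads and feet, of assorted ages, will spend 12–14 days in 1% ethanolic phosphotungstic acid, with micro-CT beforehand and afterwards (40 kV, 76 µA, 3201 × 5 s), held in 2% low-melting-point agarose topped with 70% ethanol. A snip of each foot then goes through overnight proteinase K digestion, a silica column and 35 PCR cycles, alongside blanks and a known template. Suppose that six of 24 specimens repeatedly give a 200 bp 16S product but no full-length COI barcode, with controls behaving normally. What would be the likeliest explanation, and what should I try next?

PCR needs unbroken template spanning both primer sites. DNA fragments during storage, especially in warm or diluted ethanol, so a 200 bp target often survives after the roughly 650 bp barcode has been lost. Your 16S products also argue against failed extraction or strong inhibition.

Could nine hours of X-rays or the acidic stain be responsible? Even a kilogray would leave breaks roughly thousands of bases apart, sparing most barcode templates. Acid might add some damage to already poor DNA, but all 24 specimens share the treatment, so it is unlikely to be what sets these six apart.

The likeliest explanation is fragmentation from age or preservation history, including any formalin exposure. Check the collection records, then amplify COI from the existing extracts as overlapping 150–250 bp pieces, using primers designed from your successful solariellid sequences. This also bypasses mismatched barcode primers, the next most likely cause, particularly if the six are close relatives. Sequence the 16S products too, to confirm identity and help place these specimens on the tree.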